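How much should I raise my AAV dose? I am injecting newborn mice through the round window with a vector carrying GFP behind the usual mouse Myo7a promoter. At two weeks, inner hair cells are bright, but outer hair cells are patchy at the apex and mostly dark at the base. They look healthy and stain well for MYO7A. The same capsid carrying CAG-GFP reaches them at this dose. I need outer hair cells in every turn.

Change the promoter before changing the dose. Your CAG control shows that delivery works. The usual Myo7a fragment comes from around the first exon and represents only the canonical transcript. Its activity is high in inner hair cells, low in apical outer hair cells and close to nothing at the base of the outer rows. Viral versions vary, but they are unreliable in outer hair cells. Your antibody pools several isoforms, so good staining does not show that this promoter is active.

If expression in other cell types is acceptable, keep CAG. Otherwise, package a Cre-dependent CAG cassette and inject Gfi1-Cre or Atoh1-Cre pups. Pou4f3 or Myo15 elements are candidates if you need wild-type animals. Basal MYO7A probably comes from a start about 10 kb downstream, but that is an inference, and the region is not a validated promoter.

Test whichever replacement you choose at two weeks. Image apex, middle and base identically, and report the GFP-positive fraction and GFP/MYO6 ratio separately for inner and outer hair cells.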